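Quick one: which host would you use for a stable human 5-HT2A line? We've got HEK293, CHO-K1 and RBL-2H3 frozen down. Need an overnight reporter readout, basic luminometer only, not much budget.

I'd use HEK293 with an NFAT firefly luciferase reporter. It transfects cheaply, and its endogenous Gq couples 5-HT2A to NFAT. CHO-K1 is the fallback if you need firmer attachment, while RBL-2H3 is harder to transfect and releases its own serotonin.

- Test transiently first, comparing 6 hours with overnight stimulation, since the signal may peak early. Try an SRE reporter if NFAT is weak.
- Use dialysed serum for culture, and 1% or less during the assay, because serotonin in ordinary FBS desensitises the receptor.
- Select using a kill curve (typically 400 to 800 µg/mL for G418), then pick clones by fold response to serotonin.
- Confirm that ketanserin blocks the response and that reporter-only cells stay flat.

White plates coated with poly-D-lysine help both signal and attachment.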